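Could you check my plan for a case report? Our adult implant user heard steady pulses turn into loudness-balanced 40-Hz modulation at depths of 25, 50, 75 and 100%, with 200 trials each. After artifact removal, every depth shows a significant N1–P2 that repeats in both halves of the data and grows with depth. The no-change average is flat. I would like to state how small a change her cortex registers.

Keep your analysis. Trouble arises when the change response drops out below full depth, as it usually does in implant users despite continued encoding. Fitted thresholds are then inflated or indeterminate, and you would turn to the 40-Hz steady-state response after confirming a neural phase delay. Your participant responds repeatably at every depth, so nothing has dropped out, and switching measures could not lower the bound. Plot N1–P2 amplitude against depth alongside the control and noise level. Report a cortical change threshold at or below 25%, without claiming a perceptual threshold.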